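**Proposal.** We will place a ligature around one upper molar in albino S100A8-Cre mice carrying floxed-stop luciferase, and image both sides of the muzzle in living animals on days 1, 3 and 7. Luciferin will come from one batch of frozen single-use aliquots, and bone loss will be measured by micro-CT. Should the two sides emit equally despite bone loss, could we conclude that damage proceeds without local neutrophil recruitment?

**Review.** Deteriorating substrate is the first thing many readers would query, but single-use frozen aliquots answer that.

My concern is that absence would be inferred from a measurement made through potentially luminous tissue. Where an overlying layer emits strongly on both the test and control sides, a substantial difference underneath can shrink to less than the scatter between exposures.

The gum is the buried source here, and the lips and snout are the overlying layer. Exposed skin in this line emits light even in untreated mice. Any error would therefore tend towards equal readings, and the authors could dismiss neutrophils while the gum was full of them.

Whether the mouth behaves this way needs testing, but the eye gives grounds for doubt. In primed mycobacterial uveitis, S100A8-Cre fails to separate inflamed from healthy eyes reliably during life, although neutrophils predominate. LysM-Cre, though less specific, is the one to choose there. Masking may be responsible, though neutrophil products might also impair luciferase.

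Equal emission would thus support no conclusion until the driver has shown contrast in intact animals. Please pilot both lines, dividing the difference between sides by head-fur flux at every session to allow for changing background. Require that score to exceed baseline and sham values and to follow gingival neutrophil counts. Where the sides look alike, image the dissected jaws free of skin. A difference that emerges only then would suggest masking, and would disqualify that line for the live experiment.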